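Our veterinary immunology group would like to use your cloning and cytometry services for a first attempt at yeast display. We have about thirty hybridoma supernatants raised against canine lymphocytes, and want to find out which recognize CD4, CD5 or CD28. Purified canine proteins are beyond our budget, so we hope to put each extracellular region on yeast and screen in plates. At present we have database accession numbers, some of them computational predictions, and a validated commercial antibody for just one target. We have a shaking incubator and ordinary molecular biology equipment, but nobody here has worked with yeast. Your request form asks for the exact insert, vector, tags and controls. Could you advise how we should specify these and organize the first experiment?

We suggest three ectodomain constructs in pCTCON2, expressed in EBY100. Yeast can miss epitopes that depend on mammalian folding or glycosylation, so negative results will be inconclusive.

1. For inserts, check each accession against canine transcript evidence and human and mouse orthologs. Specify the mature extracellular region, without signal peptide, transmembrane helix or stop codon, and request yeast codon optimization. Check the membrane-proximal end against an AlphaFold model, since a short hydrophobic stretch outside the fold can sharply lower display and antibody binding. The effect is hard to predict, so if you find one, order versions with and without it. Add CD4 domains 1 and 2 as a backup, and end CD28 before its interchain cysteine.
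2. For tags, keep the vector's upstream HA and downstream Myc.
3. For controls, request an irrelevant displayed protein, secondary-only wells, hybridoma medium and your commercial antibody. Confirm that the supernatants still stain canine lymphocytes.
4. Ask for transformed yeast, grow them in SD-CAA at 30°C, and induce in SG-CAA at 20°C for 24 to 48 hours. Pilot the tags and commercial antibody first, and choose the versions that stain best.
5. Screen every supernatant against all targets and the irrelevant control, using about 200,000 cells and 50 microliters per well for an hour on ice. Wash, then add fluorescent secondary recognizing IgG and IgM. Costain with chicken anti-Myc, since an anti-mouse secondary would also detect mouse anti-Myc.

A convincing hit stains only the Myc-positive cells of one target. Confirm hits and retest negatives on HEK293 cells transiently expressing the full-length proteins, which also needs no purified antigen.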